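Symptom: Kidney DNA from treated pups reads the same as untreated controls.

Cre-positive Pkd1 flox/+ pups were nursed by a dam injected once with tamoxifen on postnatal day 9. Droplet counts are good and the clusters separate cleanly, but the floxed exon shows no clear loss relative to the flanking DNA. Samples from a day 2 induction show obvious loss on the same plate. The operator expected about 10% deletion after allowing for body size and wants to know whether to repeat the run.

**Likely cause:** The expectation is too high. Measured deletion after delivery in milk can fall much faster than growth explains, reaching about 1% beyond the first week. That changes the inside/outside ratio by just 0.005, so repeating the plate is unlikely to help.

**Remedy:**

1. Calculate percent deletion as 200 × (1 − R/R0), using the sample's inside/outside ratio as R and the wild-type ratio as R0.
2. Estimate noise from undeleted controls. A ratio standard deviation of 0.03 equals six percentage points. Record values within the noise as upper bounds, assuming no retained circles of excised DNA. Such circles register as undeleted copies.
3. Run a calibrated recombined-junction assay on every induction age, including day 2, plus uninduced controls. At 1%, expect about 170 deleted copies per 100 ng. Merge wells to collect at least 100 positives.
4. If substantial deletion is required, induce on day 1 or 2 and adjust the dose there.

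**Prevention:** Pilot the target locus for each injection day. The expected levels have limited support and may not transfer to other alleles, organs or dosing routes.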